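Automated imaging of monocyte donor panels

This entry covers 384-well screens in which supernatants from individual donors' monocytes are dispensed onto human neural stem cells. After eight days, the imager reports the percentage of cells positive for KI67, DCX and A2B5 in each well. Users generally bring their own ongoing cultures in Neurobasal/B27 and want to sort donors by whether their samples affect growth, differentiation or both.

1. Run a pilot in KnockOut DMEM/F-12 with 2% B27, using cells below passage 10, before classifying any donor. Neurobasal/B27 can hide differentiation, and long-passaged cells can lose their glial response. KI67 falls regardless, so active samples could be misfiled as affecting growth alone.

2. Put Neurobasal/B27 wells on the same plate, with the same supernatants. The preference for KnockOut DMEM/F-12 has limited support from a single line and needs confirming locally.

3. Prepare supernatants from one million monocytes per millilitre over 48 hours in serum-free StemPro neural medium, checking viability. Serum-containing RPMI can itself inhibit differentiation.

4. Dispense 5%, 12.5% and 25% for eight days. Include dose-matched, identically incubated cell-free blanks to control for the carrier, and a known inducer to show that each base permits differentiation.

5. Repeat independently and fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor). Read the interactions, since average staining does not reveal responsiveness.

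6. Record a negative only when low-passage cells stay flat across bases with working inducers. Otherwise, list the medium and passage and flag possible masking.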